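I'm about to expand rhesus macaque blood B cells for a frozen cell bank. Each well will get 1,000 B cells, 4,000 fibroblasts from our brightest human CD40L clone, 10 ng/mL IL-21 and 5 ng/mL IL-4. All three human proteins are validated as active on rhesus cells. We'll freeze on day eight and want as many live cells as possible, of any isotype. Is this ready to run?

Species cross-reactivity is the obvious question, and your validation answers it. What catches my eye is that several growth signals are being stacked, one at its highest available strength, with no test of the combination. A cell has to reconcile everything it is told, and an ingredient that supports it in one setting can become a burden when another is turned up.

In your plan, the pair to watch is IL-4 and CD40L. For human B cells on CD40L feeders with IL-21, as little as 1 ng/mL IL-4 can reduce survival and expansion, especially on high-expressing feeders. Pressure to divide may clash with the need to repair DNA cut during IgE switching, though that is untested. For macaque cells I can only suspect the same effect. If it holds, you would bank fewer cells than you could have, and might assume that the species simply grows poorly.

Run one pilot first. Cross zero and 5 ng/mL IL-4 with bright and dim feeders, at 1,000 and 4,000 feeders per well, keeping IL-21 at 10 ng/mL. Randomise replicate wells from several animals, and measure viability and absolute live B-cell counts on day eight. If macaque cells behave like human ones, plentiful dim feeders should do best among the IL-4 wells, which would be your starting point for any IgE work. Your bank needs only numbers, so leave IL-4 out unless the pilot shows that it helps.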